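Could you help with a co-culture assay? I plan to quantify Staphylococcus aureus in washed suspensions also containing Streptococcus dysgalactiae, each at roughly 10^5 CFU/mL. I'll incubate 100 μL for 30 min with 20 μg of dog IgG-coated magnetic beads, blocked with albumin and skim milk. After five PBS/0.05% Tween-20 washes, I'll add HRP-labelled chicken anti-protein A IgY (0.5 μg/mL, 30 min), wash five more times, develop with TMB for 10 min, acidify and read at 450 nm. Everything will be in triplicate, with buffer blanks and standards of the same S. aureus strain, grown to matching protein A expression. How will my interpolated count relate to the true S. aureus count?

Let's start with what a pure S. aureus standard assumes: that nothing else in the sample produces signal or gets in the way of capture. S. dysgalactiae could challenge both assumptions, because it commonly carries protein G or a related IgG-binding protein. In a sandwich made from two mammalian antibodies, it could bind both and be counted as S. aureus.

So we follow a streptococcus through our assay. It may attach to the dog IgG, although protein G generally binds dog IgG less well than protein A does. To produce colour, it must then hold the HRP conjugate. Our conjugate is chicken IgY, whose Fc binds neither protein G nor protein A, and whose antigen-binding sites recognise protein A, which the streptococcus lacks. A captured streptococcus therefore stays essentially silent. At equal counts, it would need about a fifth of the signal of S. aureus per CFU to inflate our result by 20%, and nonspecific sticking after blocking and washing is unlikely to approach that.

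Could it instead crowd S. aureus off the beads? In 100 μL we have about 10^4 CFU of each organism. Assuming beads around a micrometre across, 20 μg gives us roughly tens of millions of them. Even allowing for chains containing many cells per CFU, beads greatly outnumber bacteria. Washing the suspensions also removes most shed protein G that could occupy the IgG, along with free protein A that could add signal.

With the strain and protein A expression matched, we should expect the interpolated count to agree with the true S. aureus count, about 10^5 CFU/mL, within ordinary assay error. The streptococci should neither double the result nor appreciably suppress it.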